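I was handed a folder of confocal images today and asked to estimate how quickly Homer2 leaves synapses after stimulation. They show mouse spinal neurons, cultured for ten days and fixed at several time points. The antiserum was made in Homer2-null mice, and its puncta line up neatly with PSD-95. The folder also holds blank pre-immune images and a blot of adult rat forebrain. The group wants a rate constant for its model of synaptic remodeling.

I could fit a decay curve this afternoon, but I do not know whose decay it would be. Adult rat forebrain cannot tell me how much Homer2 is in young mouse spinal cultures. Homer1 and Homer3 are postsynaptic too, so PSD-95 overlap does not separate them. The immunized mice expressed both, but tolerance can fail, and any resulting antibodies would be missing from the pre-immune bleed.

Homer2's share of the signal is roughly T/(T + rP), with T its abundance, P a paralog's abundance and r the relative reactivity toward that paralog. If T is tiny, I could hand over a precise rate for Homer1.

First, and most importantly, I will blot these cultures at day ten beside Homer2-rich mouse brain, probing for all three proteins. I will load 25 µg of lysate with about 2–8 ng of purified standards on each blot, adjusting until they bracket the signals. A blank lane would mean Homer2 is below detection, without proving it absent.

Second, I will assign the serum's bands in tissue expressing the whole family. A Homer2 band must disappear in its knockout. One that stays, weakens in a paralog heterozygote and disappears in that paralog's knockout belongs to the paralog.

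Third, since blots cannot predict cross-reactivity after fixation, I will stain wild-type, Homer2-null and paralog-null cultures together, substituting verified knockdowns where necessary. Puncta that survive without Homer2 are something else, and losing them with a paralog identifies it.

Fourth, if the serum cross-reacts, I will adsorb it against the purified paralog, revalidate it and repeat the time course. If Homer2 is undetectable, we need neurons that express it.

If the puncta vanish in matched null cultures, I can fit the existing images. Until then, I can describe only changes in synaptic labeling, and no Homer2 rate goes into the model.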